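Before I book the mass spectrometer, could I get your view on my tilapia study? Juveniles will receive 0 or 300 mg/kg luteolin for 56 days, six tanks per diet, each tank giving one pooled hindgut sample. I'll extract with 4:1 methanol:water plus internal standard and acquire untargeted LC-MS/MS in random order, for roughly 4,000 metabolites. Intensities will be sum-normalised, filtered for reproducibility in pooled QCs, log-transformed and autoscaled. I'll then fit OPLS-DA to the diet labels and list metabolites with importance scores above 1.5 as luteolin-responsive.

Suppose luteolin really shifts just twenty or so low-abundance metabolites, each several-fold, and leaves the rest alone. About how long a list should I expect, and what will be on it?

The obvious expectation is a list of about twenty, since several-fold changes should stand out and autoscaling gives low-abundance metabolites the same weight as abundant ones.

What bothers me is having 4,000 variables and only twelve samples. Many unaffected metabolites will line up with diet by chance, and OPLS-DA will use them to draw a clean separation, as it would with shuffled labels. Would the 1.5 cutoff keep them out? Importance scores are relative, with their mean square fixed at one, so twenty real responders can't push the other 3,980 towards zero.

I can put rough numbers on that. After autoscaling, a metabolite's predictive importance is approximately its absolute correlation with diet divided by the root-mean-square correlation across all metabolites. With twelve samples, chance alone makes that denominator about 0.30, and your real responders barely raise it. A score of 1.5 therefore needs a correlation of only about 0.46, equivalent to an uncorrected p value near 0.13. About 13% of unaffected metabolites will pass, which is around 500 if 4,000 survive filtering. The exact count will depend on correlations among metabolites and how your software calculates the score.

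Random run order and QC filtering won't prevent this, because perfectly measured metabolites still vary between tanks. Your real twenty should mostly rank near the top, with scores approaching 3, provided they are detected and pass QC.

I'd still book the instrument, but select metabolites using moderated t-tests on the log intensities, with false discovery rate control and fold changes. Several-fold shifts have a good chance of surviving that if tank variation is modest. Check any OPLS-DA model by cross-validation and label permutation.

As planned, though, expect a list of roughly 500 metabolites, containing most of your twenty real ones, with about 95% of the entries there by chance.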